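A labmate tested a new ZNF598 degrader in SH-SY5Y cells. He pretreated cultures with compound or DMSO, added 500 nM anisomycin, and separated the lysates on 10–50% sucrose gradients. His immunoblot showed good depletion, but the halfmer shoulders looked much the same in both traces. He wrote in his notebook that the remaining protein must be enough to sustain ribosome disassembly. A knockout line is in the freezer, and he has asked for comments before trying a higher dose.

The shoulders do not support that conclusion. Halfmers form under anisomycin even when the ZNF598 gene is deleted, so a fully effective degrader could leave them in place. They might be initiation complexes queued in 5′ untranslated regions, although that is unproven.

He should look elsewhere on the same traces. If the degrader works, its anisomycin profile should have more polysomes, less 60S and less 80S than the DMSO profile. The 80S peak belongs in the comparison because the knockout suppresses its rise too, whatever a simple splitting model suggests.

To put a number on this, he should thaw the knockout and profile DMSO, degrader and knockout cultures, each with and without anisomycin. His 500 nM dose is a good starting point, and a time course will show when the controls are furthest apart.

Next, he should divide the polysome, 60S and 80S areas by total ribosomal absorbance, trimming off halfmer shoulders consistently. Subtracting each unstressed fraction from its anisomycin partner gives Δ. Percentage inhibition for each region is 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout), with the knockout change measured rather than set to zero.

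He can then average the regions where the controls differ by clearly more than replicate noise. They should agree, since they track one redistribution, and error bars must come from independent cultures. Halfmers should be reported on their own, because scaling them to a similar knockout value would mostly magnify noise.

Two checks remain. The degrader should have no further effect in knockout cells. Its unstressed profile also needs inspection, because lighter ribosome loading could pass for inhibition. If that baseline has moved, he should assess elongation by harringtonine runoff with puromycin labelling.

This composite rests on genetic deletion in a single line and has not been validated for acute degradation, so he should show the three component scores beside it. Raising the dose can wait until he has them.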